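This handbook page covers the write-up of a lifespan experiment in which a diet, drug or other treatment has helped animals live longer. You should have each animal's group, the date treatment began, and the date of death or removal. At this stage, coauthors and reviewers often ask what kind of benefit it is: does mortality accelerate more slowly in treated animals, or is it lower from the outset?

1. Obtain an independent cohort before classifying the treatment. The split between mortality slope and baseline can change sharply even when the overall benefit repeats. Picking whichever parameter is significant is therefore unsafe, even with hundreds of animals. Intervals from one cohort, including cage bootstraps, leave out variation between cohorts. If you have only one, write that survival was extended and the split needs replication.

2. Lead with survival curves and the Cox hazard ratio, because these show the benefit without depending on the split.

3. Set time zero at treatment onset in both arms, including only animals alive then, since earlier deaths cannot reflect treatment. Fit h(t) = a·exp(bt) to each cohort separately with R's flexsurv package: `flexsurvreg(Surv(t, event) ~ drug, anc = list(shape = ~drug), data = d, dist = "gompertz")`.

4. Tabulate baseline hazard a (the rate) beside doubling time ln(2)/b (b is the shape), with intervals, as descriptions of that cohort. They belong together because log HR(t) = Δlog(a) + Δb·t, so at a fixed benefit, raising one parameter lowers the other. Surplus early deaths under treatment resemble slower aging, and a shortage resembles faster aging.

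5. Plot the fits over the Kaplan–Meier curves. Refit with delayed entry, then with the longest lives censored, to learn whether either extreme drives the answer. If a and b move oppositely, consider compensation before proposing a biological trade-off. Passing these checks does not replace step 1.

6. Compare cohorts with z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), where each Δb is a treated-minus-control slope and SE is its standard error. Repeat for Δlog(a). Assign a label only when the effect recurs in direction and approximate size. Call the other parameter unchanged only if its intervals sit tightly around zero, since nonsignificance may reflect low precision.

7. Record differences in chow, feeding and housing, because disagreement may reflect real conditions as well as fitting artifacts. These precautions rest on narrow evidence from female mice and are not validated rules. The failure rate is unknown, and large replicated experiments may still justify a classification.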